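Culturing blood cells in low oxygen is intended to reveal how oxygen shortage affects natural killer cells. On day three, their interferon response is below that of controls. By day seven it is higher, probably because the controls have divided and lost output. A final reading can thus give a false account of the days before it, since populations keep changing after the first effect.

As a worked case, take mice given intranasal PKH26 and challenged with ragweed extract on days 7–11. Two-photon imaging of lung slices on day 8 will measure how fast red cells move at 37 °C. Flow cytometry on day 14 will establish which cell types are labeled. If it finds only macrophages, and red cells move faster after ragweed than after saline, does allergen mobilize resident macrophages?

Identity is being established six days after behavior, in a tissue that is changing rapidly. The flow result is the counterpart of the week-old culture, accurate for its own date alone. During dust mite challenges, PKH26 shows up for a time in dendritic cells, perhaps through engulfment of labeled cells. Should ragweed act similarly, these motile cells would raise the average speed, and macrophages would get the credit.

The conclusion requires a specificity check in ragweed-exposed mice during the challenge week. Analyze three or four per group on the imaging day, including labeled saline controls, and add an exposed mouse without dye. Resolve dendritic cells from macrophages by CD64 and MerTK, since clean monocyte and granulocyte gates say nothing about them. Measure initial labeling in interstitial as well as alveolar macrophages, as red cells outside the air spaces need not signal failure. If dendritic cells are positive, repeat the tracking with an independent macrophage marker.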